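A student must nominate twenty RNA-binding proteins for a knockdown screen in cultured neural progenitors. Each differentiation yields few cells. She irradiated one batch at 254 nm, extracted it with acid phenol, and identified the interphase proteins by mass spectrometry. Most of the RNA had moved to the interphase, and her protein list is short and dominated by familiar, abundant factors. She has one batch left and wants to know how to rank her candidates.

A ranking can include only what was detected, so begin with how detection happens. Suppose a transcript carries n proteins, each crosslinked independently with probability p. If one link suffices to move it, its chance of reaching the interphase is 1 − (1 − p)ⁿ. That approaches one for large n, even when p is small.

A protein with B bound copies, however, contributes only about B × p molecules. UV gives a small p, so excellent RNA recovery can coexist with scarce binders falling below detection. Her screen would omit them.

With cell number capped, she should raise p. She should fix the remaining cells in 0.1% formaldehyde in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. Three separations, RNase digestion and a final separation then deliver much more protein to the organic phase.

Selectivity is established for only a few HEK293T markers, so she should first verify RNase-dependent hnRNP C recovery and actin exclusion on an aliquot. She can then rank the fuller list, confirming direct binding later with UV.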